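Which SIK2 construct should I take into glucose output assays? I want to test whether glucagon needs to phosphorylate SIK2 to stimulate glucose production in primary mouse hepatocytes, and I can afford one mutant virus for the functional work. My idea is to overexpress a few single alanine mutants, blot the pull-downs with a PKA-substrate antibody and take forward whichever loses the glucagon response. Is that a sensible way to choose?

Budget for a combined mutant. That antibody sees several sites on SIK2 overexpressed in hepatocytes, so each single mutant will keep a glucagon-induced band, even when you have hit a real site. Normal glucose output with such a construct could not show that phosphorylation is dispensable. Removing the induced signal takes three or four substitutions together. Keep your candidates, map the responsive sites by mass spectrometry with and without glucagon, and confirm them on endogenous SIK2 with validated site-specific antibodies. Then blot combinations beside wild type and the singles, and make your virus from one that loses the induction.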